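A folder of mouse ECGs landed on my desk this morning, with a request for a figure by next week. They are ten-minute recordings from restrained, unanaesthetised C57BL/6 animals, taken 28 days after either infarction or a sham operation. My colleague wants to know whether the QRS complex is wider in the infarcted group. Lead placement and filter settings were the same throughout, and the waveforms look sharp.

Restrained C57BL/6 makes me pause, because that pairing can hide a post-infarct decline in SDRR or RMSSD. There is hardly any variability there to begin with. For that question I would consider C57BL/6 × 129 F1 mice, which offer three or four times the baseline and a drop of perhaps 60–80%, and I would buy about double the infarcted survivors I needed. I would also compare baselines on our equipment first, given the conflicting experience among labs.

But I've been asked about QRS width. That reflects how long ventricular activation takes within a beat, and very even spacing between beats does nothing to stop it lengthening. I have no reason to ask for different mice.

I'll do the ordinary analysis. I'll mask the group labels, select clean stretches of sinus rhythm, average the complexes, and apply one rule for QRS onset and end throughout. Each mouse contributes one value. The figure will show those points, with the infarct-minus-sham difference and its confidence interval.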